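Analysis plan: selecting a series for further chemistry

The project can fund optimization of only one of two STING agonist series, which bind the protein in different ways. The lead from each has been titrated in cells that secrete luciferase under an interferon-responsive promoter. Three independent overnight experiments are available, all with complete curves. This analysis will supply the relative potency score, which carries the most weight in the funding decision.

Scoring will wait for matched, full curves at 8 and 24 hours. Because luciferase accumulates, a slower lead may gain apparent potency for longer, letting the harvest time decide the funding.

We will calculate R = EC50_B / EC50_A at both times and test whether log[R(24)/R(8)] differs from zero across independent experiments. Onset will be compared by STING phosphorylation over the first several hours, using each lead's 24-hour EC80. A stable ratio will yield one score for that window. Otherwise, we will add time points, present every ratio with its time, and state whether the choice changes.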